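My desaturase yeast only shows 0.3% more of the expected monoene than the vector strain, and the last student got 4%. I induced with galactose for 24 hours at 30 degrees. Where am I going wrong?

My first bet is temperature, since many desaturases work poorly in yeast at 30 degrees. Try 20 degrees for 48 to 72 hours. If the last student used your conditions, the other causes below become more likely.

1. Residual glucose may be repressing the promoter. Preculture in selective medium with 2% raffinose, then induce at an OD600 of about 0.4 with 2% filter-sterilised galactose.
2. Substrate may be limiting. Check whether the student fed a fatty acid, typically 0.5 mM with 1% Tergitol NP-40. Avoid Tween 80, which supplies oleate.
3. The clone or host may differ. Sequence the plasmid, retransform the original strain, and test three fresh colonies under continuous selection.
4. The measurement may differ. Compare your chromatograms and calculation with theirs, because the large native 16:1 and 18:1 peaks can hide a neighbouring isomer.

The quickest test is to grow your clone beside the student's glycerol stock and the vector strain at both temperatures. If both clones improve in the cold, temperature was responsible. If only theirs works, replace yours. If neither works, check induction with a galactose-driven GFP control and make fresh substrate.

Should activity stay low, try coexpressing cytochrome b5 from the source organism. Treat the 0.3% as unconfirmed until it exceeds the variation between independent cultures.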